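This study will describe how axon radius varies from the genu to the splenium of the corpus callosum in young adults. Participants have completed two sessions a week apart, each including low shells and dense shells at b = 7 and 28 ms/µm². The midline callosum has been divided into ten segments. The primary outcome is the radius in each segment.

Signals at these weightings arise from restricted water, which can lie in glia as well as axons. Glial bias would recur at both sessions, so validation will rest on comparing spherical mean (SM) and spherical variance (SV) radii, which a single axonal compartment makes equal.

Each shell will receive a sixth-order Rician harmonic fit. The zeroth- and second-order norms, divided by unweighted signal, define SM and SV and will be averaged over coherent fibers to SNR of about 100. Shells at b ≤ 6 will supply standard-model parallel diffusivity D∥.

We will insert y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) separately into r⁴ = ln(y₇/y₂₈)/(κ₂₈ − κ₇). For gyromagnetic ratio γ, gradient strength G and duration δ, κ = 7γ²G²δ/(48D₀), with D₀ = 2.5 µm²/ms.

Passing requires no systematic paired offset and Lin's concordance near its between-session value. Disagreement that survives noise simulations, diffusivity sweeps and dispersion checks will make both outcomes effective MR radii. SV will not serve as a fallback, because it removes somas while glial processes can inflate both estimates, typically SM more.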